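Sorting gut bacteria with a sugar-binding protein is meant to reveal which species it binds. Analysts often remove any species undetected before the sort. However, sorting can raise rare cells above the detection limit, so this tidying can eliminate some of the very binders being sought.

An immunoblot is meant to reveal whether a protein is present, and researchers often inspect only its predicted size. In colon cells, claudin-23 can appear several times larger, probably because its assemblies withstand detergent. A narrowly cut membrane then shows nothing.

Both procedures define an acceptable positive so tightly that some real ones are reported as missing.

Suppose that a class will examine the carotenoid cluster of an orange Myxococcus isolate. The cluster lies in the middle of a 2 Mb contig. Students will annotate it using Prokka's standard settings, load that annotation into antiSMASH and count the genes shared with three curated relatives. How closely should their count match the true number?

Here, too, candidates must meet a fixed condition before they can be counted.

| Case | Condition | Real case excluded |
|---|---|---|
| Sorting | Detected beforehand | Rare binder |
| Blot | Expected size | High band |
| Annotation | No overlap with a predicted RNA | Gene opposite a tRNA call |

The condition can only subtract genes. The count may be right, but wherever it excludes a shared gene, the isolate will seem more distinctive than it is. Only inspection can show whether this cluster is affected.

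The fact to learn is that Prokka predicts RNAs first and, by default, drops coding sequences overlapping them, however doubtful the RNA and whichever its strand. antiSMASH then treats that annotation as complete. Students should instead submit the nucleotide FASTA with `--genefinding-tool prodigal`, and treat the relatives' DNA alike. They should pair genes by protein similarity and order, then run tblastn for every unpaired gene before reporting the count.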